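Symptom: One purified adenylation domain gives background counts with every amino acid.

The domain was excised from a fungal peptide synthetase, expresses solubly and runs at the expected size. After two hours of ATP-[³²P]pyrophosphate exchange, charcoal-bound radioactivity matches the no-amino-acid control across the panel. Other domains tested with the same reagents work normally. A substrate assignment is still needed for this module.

Possible cause: Exchange requires the back reaction. An active domain whose adenylation is effectively irreversible will stay blank however often the assay is repeated. How frequently this occurs is unknown, so test forward activity before changing the construct or panel.

Remedy:

1. Set up hydroxylamine trapping for every panel member. Each 300 µL reaction contains 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8.
2. After 16 hours at 30 °C, add 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl.
3. Centrifuge, measure the supernatant at 540 nm and subtract each substrate's no-enzyme blank. Take the strongest signal clearly above the no-amino-acid control as the candidate.
4. Verify by intact mass after loading a construct bearing the phosphopantetheinylated carrier. Each residue adds its amino acid mass minus 18.01 Da. Multiple additions can conceal single loading, so limit amino acid and ATP to about two equivalents.

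If trapping also fails, investigate missing substrates, folding and domain boundaries.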